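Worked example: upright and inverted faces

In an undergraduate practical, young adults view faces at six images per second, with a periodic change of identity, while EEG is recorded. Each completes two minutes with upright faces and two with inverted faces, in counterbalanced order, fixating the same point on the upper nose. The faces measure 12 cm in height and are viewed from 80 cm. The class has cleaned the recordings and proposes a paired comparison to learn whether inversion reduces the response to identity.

Before interpreting a low amplitude, consider whether the display allowed a good response in the first place. Trouble arises when faces are only about 3° tall. The identity response is then weak even for upright faces, and failures to detect it say little about the observer. Detection levels off once height reaches roughly 6.7°.

Here the angle is 2 × arctan(6/80), or about 8.6°. The faces are comfortably large enough, and the class can proceed as proposed.

Select the identity-change harmonics from the group spectrum, leaving out multiples of 6 Hz, and use the same set for both orientations. For each participant, sum those harmonics, pool the occipitotemporal electrodes and subtract the mean of the surrounding noise bins. Take the upright amplitude minus the inverted amplitude, and test these differences with a paired t test, provided their distribution is reasonably normal. Report the mean difference with its confidence interval. A reliably smaller response to inverted faces can be read in the ordinary way, as an effect of inversion at the chosen fixation point.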